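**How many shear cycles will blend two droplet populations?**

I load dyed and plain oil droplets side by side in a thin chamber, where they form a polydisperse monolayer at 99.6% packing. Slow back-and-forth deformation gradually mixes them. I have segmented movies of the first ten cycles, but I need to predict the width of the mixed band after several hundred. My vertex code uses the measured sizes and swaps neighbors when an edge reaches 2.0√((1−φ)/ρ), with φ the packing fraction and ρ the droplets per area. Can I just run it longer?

Calibrate that swap length first, because your mixing comes from swaps. The factor 2.0 assumes that a contact survives until its two water junctions meet. In confined emulsions this dense, it may snap shut while a flat stretch about as long as a junction is wide remains. Adhesion is not required. Your code could therefore yield late and miss exchanges in every cycle.

In your movies, plot flat length and junction center separation against time for many events. The separation where shrinkage suddenly accelerates is your candidate cutoff. Confirm it with faster imaging and another shear rate.

Next, simulate your actual strain amplitude with several prefactors. Keep the one that reproduces the droplet elongation at which the real layer yields, and compare it with the imaged cutoff. It may be about double your present value, although support for that comes from only one emulsion system.

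Keep the cutoff below about 0.3/√ρ, beyond which polydisperse vertex models are unreliable. Doubling puts you close to that limit. Check φ at the droplet equators across cycles, then run the long prediction.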